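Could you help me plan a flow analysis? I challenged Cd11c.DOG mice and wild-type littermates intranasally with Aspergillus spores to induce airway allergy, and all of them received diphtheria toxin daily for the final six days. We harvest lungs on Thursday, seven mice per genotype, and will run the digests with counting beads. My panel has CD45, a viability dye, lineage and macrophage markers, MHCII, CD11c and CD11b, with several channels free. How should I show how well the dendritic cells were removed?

The usual check compares total MHCII+CD11c+ or CD11b+ dendritic cell (DC) counts, but here neither may fall even if depletion works. During repeated dosing in inflamed lung, CD64+ inflammatory DCs can rise above control levels and completely hide the loss of conventional DCs (cDCs).

Fill your free channels with XCR1, Mgl2, CD26 and CD64. Exclude macrophages by marker combinations, since dumping everything CD64+ would discard the expanding DCs. Gate XCR1+ cDC1s, then divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs. Identify Mgl2+ cDC2s using boundaries from your challenged littermates.

Base your verdict on absolute cDC1 and Mgl2+ cDC2 numbers. For each, depletion is 1 − (mean Cd11c.DOG count / mean wild-type count). Plot these beside inflammatory DCs and the totals to see whether gains cancel losses. Suspect failed dosing if cDC1s, alveolar macrophages and, if you can stain them, plasmacytoid DCs persist.

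Evidence for this offset is limited to one strain, model and time point, so let your own subset counts establish its size.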